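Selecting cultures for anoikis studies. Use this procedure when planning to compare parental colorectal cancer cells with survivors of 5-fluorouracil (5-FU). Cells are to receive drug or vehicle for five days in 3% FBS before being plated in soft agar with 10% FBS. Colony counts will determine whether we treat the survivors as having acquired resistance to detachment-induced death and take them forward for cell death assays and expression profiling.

1. Set aside an untreated flask in 10% FBS on the day treatment starts, and use it as the parental reference. LS174T cells from 10% FBS grow in agar, whereas about five days in 3% appears to leave them growing poorly, even with 10% in both layers. This is anecdotal and may not apply to other lines or schedules. Without the extra flask, however, we could spend months explaining an "acquired" trait that the parent already has.

2. Keep the 3% vehicle flask. It remains the proper comparison for what 5-FU does in 3% serum.

3. Harvest every flask with the same reagents and timing, then seed 5,000 viable cells per well of a 96-well plate. Differences in handling or live cell input would otherwise be read as differences in growth.

4. Check the parental reference first. For LS174T, it should reliably produce colonies within 10 to 20 days, which shows that the assay can reveal the line's normal ability.

5. Compare the two untreated groups. Similar counts mean that drug versus serum-matched vehicle is sufficient for this line and schedule. If the 3% group gives fewer colonies, repeat with both controls and a 5-FU group in 10% FBS, so that the drug is also tested against an undiminished baseline.

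6. Do not read empty vehicle wells as proof of anoikis. Low serum might suppress anchorage-independent growth, lower viability or make cells fragile at harvest, and the cause is unsettled. A colony assay on plastic won't settle it, since results on plastic can run opposite to those in agar.

7. Decide what goes forward. Where the 3% control fell short, pursue acquired resistance only if cells treated in 10% FBS outgrow untreated cells from 10%, and then confirm it by measuring death in suspension. Otherwise, record any increase as an effect under reduced serum.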